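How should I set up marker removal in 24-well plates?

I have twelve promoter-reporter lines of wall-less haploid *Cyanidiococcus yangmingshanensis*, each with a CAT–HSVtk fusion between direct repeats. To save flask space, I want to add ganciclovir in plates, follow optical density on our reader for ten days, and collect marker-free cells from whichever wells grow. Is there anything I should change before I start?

Change the drug. Ganciclovir works in *Galdieria*, but it barely slows HSVtk-bearing *Cyanidiococcus*, so your wells would fill with cells that kept the cassette. Use 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL in acidic medium without chloramphenicol. That dose comes from one background, so include wild type and your lines, both treated and untreated. By day 7, most treated marker-bearing cells should be dead while wild type survives. Guard against evaporation and keep reading, because recombinants emerge around day 21. Then isolate clones and verify them by PCR and restored chloramphenicol sensitivity.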